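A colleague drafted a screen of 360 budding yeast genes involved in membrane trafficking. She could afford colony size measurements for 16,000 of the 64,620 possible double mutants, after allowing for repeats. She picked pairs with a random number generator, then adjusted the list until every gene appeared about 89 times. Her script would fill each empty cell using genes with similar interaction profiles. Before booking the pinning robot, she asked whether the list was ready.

The list is evenly balanced, but at 25% coverage I would replace it. The script can compare two genes only over partners measured against both. With N genes and measured fraction f, scattering provides about Nf² of those, here just 22. Balancing the counts does not raise that average, so many apparent neighbors will probably be chance matches.

When at least half the map will stay empty, a random reference panel can do better. Reserve 800 measurements, then find the largest m for which m(N − m) + m(m − 1)/2 fits the remainder. That gives 45 genes and 15,165 crosses. Draw those genes at random and cross each with all 359 others. Every comparison between nonpanel genes then rests on 45 partners.

Use the reserve for random pairs outside the panel. Keep their scores out of all similarity and feature calculations, and correlate them with the predictions.

Panels have not helped in every lab. Before booking, repeatedly mask a comparable dense map to 25% under each design and see which imputes better.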